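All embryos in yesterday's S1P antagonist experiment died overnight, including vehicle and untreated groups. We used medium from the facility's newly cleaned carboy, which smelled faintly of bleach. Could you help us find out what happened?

Residual bleach in the carboy is by far the likeliest cause. The untreated embryos died too, so the antagonist can't explain it, and chlorine you can smell is ample to kill overnight. Take that medium out of use, save a sample, and tell the facility today, since others may be using it.

Test the sample with a low-range DPD total chlorine kit, alongside medium made in a bottle that has never been bleached. It should be undetectable. Test a tenfold dilution too, because strong bleach can decolorize the reagent. Then split a healthy clutch between the two media overnight. Deaths only in the carboy medium settle the source, even if the chlorine has since faded.

If there's no chlorine, check pH and conductivity for a mixing error and ask whether detergent was used. If both groups die, check the incubator with a separate thermometer. If both live, the chlorine may have dissipated or the original clutch was poor, which any siblings kept elsewhere would reveal.

Repeat the experiment with fresh medium, new dishes and new drug dilutions. Your DMSO stock should be fine. Before the carboy goes back into service, have it treated with sodium thiosulfate, rinsed thoroughly and retested.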